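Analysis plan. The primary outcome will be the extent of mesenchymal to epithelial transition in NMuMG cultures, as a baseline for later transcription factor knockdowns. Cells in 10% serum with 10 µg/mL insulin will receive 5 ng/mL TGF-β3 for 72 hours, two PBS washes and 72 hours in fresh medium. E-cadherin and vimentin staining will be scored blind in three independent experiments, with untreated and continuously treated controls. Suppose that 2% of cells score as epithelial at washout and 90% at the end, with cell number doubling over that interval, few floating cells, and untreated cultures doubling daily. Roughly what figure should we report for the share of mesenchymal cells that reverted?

The final epithelial fraction includes descendants of cells that never converted, so we will first ask whether their outgrowth could imitate reversion. For every 100 cells at washout, 2 are epithelial and 98 are mesenchymal. After 72 hours there are 200 cells, of which 180 are epithelial and 20 are not.

If the 2 residual epithelial cells divide at the untreated rate from the moment of washout, three doublings give 16 cells. To supply all 180 they would need about six and a half doublings, or one every 11 hours, more than twice the untreated rate. Most of the mesenchymal cells would also have to disappear, which does not fit the scarcity of floating cells. Outgrowth is therefore a minor contribution.

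Subtracting those 16 leaves 184 cells descended from the mesenchymal population, of which 164, or about 89%, are epithelial. Faster division of reverted cells could raise this slightly above the share of original cells that switched. Even if the 20 remaining mesenchymal cells never divided, however, they would account for only 20 of the original 98, leaving about 80% reverted, given little cell loss.

We will report that roughly 90% of the mesenchymal-derived population reverted within 72 hours, with the spread across the three experiments, and use this as the baseline for the knockdowns.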